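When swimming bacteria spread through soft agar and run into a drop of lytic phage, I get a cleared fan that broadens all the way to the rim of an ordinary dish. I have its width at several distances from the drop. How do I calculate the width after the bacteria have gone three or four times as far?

Best answer: Most people would regress width on distance and extend the line. That can greatly overestimate clearing. Dead bacteria leave attractant behind, and the survivors on either side turn toward it. Given room, they can meet again, after which a slender infection keeps pace with the front and leaves only a thin trail.

Measure at the distance you care about. Passage leading-edge cells until their speed settles, then start them in the corner of a 24-cm plate of 0.2–0.3% agar. Put phage 2 cm ahead, add a mineral oil overlay, and photograph for two days. Subtract each frame from the next and measure the gap at the moving edge. Trust that width once it levels off and infection and front advance equally fast. Try several doses, because stable transport is not guaranteed.

A simulation needs separate nutrient and attractant fields, plus about 1/CV² sequential infection stages, with CV being the latent period's standard deviation divided by its mean. Combining the fields or assuming exponential latency would falsely support your regression.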